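To detect antibiotic disturbance in fish tanks, ecologists profile the bacteria in the water. A week after dosing ends, treated tanks can resemble controls, possibly because fresh water flushes out drugs and microbes, so the telling sample comes at the end of exposure. In general, a difference that fades must be measured while it lasts.

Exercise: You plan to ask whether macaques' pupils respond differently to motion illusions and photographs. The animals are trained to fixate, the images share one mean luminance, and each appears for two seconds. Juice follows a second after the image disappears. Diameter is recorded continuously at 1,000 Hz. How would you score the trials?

Solution: An image, like a dose, causes a disturbance that may subside before a delayed reading. Dropping the first second as light reflex would resemble sampling flushed water. Unlike the tanks, though, pupils can recover during exposure, so its end is the wrong target. In humans, categories can diverge at 350–500 ms, and illusions evoke a constriction that soon reverses. If macaques share this, late scoring could suggest only dilation.

Check their timing with full pilot traces. Score baseline-corrected diameter over both seconds, and compare slopes within each animal across the initial divergence, provisionally 400–650 ms. A downward slope would reveal constriction even if the mean is zero. Finally, add non-illusory versions matched in luminance, colour, contrast and spatial frequency, because a dip alone cannot show that a monkey sees motion.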